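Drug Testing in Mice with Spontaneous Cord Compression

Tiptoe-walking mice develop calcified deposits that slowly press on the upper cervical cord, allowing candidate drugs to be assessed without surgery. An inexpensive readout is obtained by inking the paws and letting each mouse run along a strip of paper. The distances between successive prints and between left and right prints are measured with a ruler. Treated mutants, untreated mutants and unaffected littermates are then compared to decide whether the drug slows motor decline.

Short, broad tracks can record either weakness or guarding. A drug that preserves strength but increases pain may therefore appear to hasten decline. Accompany each footprint session with von Frey and tail flick tests. Grade motor ability against unaffected littermates by final swim speed, which largely removes paw loading, and by accelerating rotarod. Withhold rod training until the endpoint, lest it serve as exercise therapy. Suspect guarding when the more sensitive mice leave worse tracks yet perform better. This inference is not firmly established, so collect fresh prints under a non-sedating analgesic.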